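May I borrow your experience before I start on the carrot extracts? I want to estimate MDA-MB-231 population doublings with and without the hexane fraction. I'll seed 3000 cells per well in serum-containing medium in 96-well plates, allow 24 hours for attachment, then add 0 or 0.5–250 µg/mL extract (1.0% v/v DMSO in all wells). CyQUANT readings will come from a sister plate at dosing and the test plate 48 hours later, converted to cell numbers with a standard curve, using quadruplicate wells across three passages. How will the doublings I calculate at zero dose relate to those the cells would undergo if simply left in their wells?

Your zero-dose wells differ from undisturbed wells mainly by their 1.0% DMSO, about 140 mM. That is high for a vehicle, but MDA-MB-231 cells generally tolerate it for 48 hours with little death and perhaps mild slowing. At a doubling time of roughly 25–35 hours, you would expect 1.4–1.9 doublings. A 10% lower final count would remove only 0.15 doublings, whereas losing half a doubling would take a shortfall of about 30%, which is unlikely. Because every well has the same DMSO, it cannot by itself create an extract dose response.

Crowding or assay saturation could also lower the figure. However, 3000 cells should become roughly 4000–5000 at dosing and 11,000–19,000 at the end. Confluence takes roughly 30,000–40,000 cells per well, and standard CyQUANT is linear to about 50,000, so you have room on both counts. The sister plate also accounts for attachment losses and growth before dosing.

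Your zero-dose value, calculated as log2(final count/count at dosing), should therefore closely match what undisturbed cells would do over the same 48 hours: roughly one and a half to two doublings, perhaps a tenth or two lower with DMSO. A few medium-only wells would measure that small offset.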